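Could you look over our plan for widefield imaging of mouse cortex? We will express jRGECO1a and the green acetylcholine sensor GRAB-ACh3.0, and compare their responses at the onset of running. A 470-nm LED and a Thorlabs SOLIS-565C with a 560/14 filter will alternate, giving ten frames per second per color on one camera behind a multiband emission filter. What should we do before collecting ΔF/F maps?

Start by adding a 450-nm longpass to the excitation path. People usually trust the red frames because green sensors hardly absorb at 565 nm, but your LED also emits near 425 nm, and that light can get past a 560/14. It is unsettled whether enough passes to put meaningful green fluorescence in red frames, but the filter costs little.

Then image a mouse expressing only the acetylcholine sensor and a matched nonexpressing mouse, using both LEDs at working settings. Subtract the blank, and multiply the remaining 565-nm signal by the ratio of experimental to control green brightness.

The longpass cannot stop blue light from exciting jRGECO1a. Image purified mApple and buffer, and calculate C as the blank-subtracted 470-nm signal over the blank-subtracted 565-nm signal.

If the scaled green-only signal is appreciable beside jRGECO1a, repeat without the longpass. A difference beyond normal transmission loss identifies violet leakage, and otherwise you should examine the blank and direct excitation. If it is negligible, use the red frames unchanged, and subtract C × F565 from the green frames before ΔF/F wherever that term is appreciable.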